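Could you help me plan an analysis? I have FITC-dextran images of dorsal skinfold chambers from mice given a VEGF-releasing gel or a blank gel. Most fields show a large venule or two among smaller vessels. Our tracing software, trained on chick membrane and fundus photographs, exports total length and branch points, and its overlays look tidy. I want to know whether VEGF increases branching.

Inspect your widest venules first. Such software can trace one thick vessel as a network and count single forks repeatedly, giving up to roughly ten times a manual count despite matching length and tidy overlays. In both groups, mark junctions around those venules on raw images, then zoom in on the tracing. Expect one centerline per vessel and one marker per fork. Compare automated/manual ratios between groups, because widening by VEGF could mimic branching. If false junctions are common or differ between groups, count manually. Evidence for tenfold is thin, so never simply divide by ten.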